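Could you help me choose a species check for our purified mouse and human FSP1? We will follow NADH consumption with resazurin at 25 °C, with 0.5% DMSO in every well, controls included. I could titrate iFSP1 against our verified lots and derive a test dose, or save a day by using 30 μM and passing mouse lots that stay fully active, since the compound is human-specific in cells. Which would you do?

Solvent inhibition is the usual worry, but your matched DMSO controls account for it. I would look harder at carrying a description earned in cells over to isolated proteins. There, "specific" may mean only that one enzyme needs more compound than the other, and a generous dose can supply enough for both.

That happens with this pair, although nobody knows why. In your type of assay, the IC50 of iFSP1 is about 13 μM for mouse FSP1 and 0.33 μM for human. At 30 μM, you should expect roughly 30% and 1% of activity to remain, so the shortcut would have you discarding sound mouse protein.

Spend the day on the titration. Cover about 0.01–100 μM if solubility permits, holding NADH and resazurin at the concentrations you will use routinely. Fit both curves and take the square root of the product of the IC50 values. This should land near 2 μM, leaving around 86% of mouse activity and 14% of human. Those percentages are calculated, so set the final limits from independent runs with both verified lots on the plate.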